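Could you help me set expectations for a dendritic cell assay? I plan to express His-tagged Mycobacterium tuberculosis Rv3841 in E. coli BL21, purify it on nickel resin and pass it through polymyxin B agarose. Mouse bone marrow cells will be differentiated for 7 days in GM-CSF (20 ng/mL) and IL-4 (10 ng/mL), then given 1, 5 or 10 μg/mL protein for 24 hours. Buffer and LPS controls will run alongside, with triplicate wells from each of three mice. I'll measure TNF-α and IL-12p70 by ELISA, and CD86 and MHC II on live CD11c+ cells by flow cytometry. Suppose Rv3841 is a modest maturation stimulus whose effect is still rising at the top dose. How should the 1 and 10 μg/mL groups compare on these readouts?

I start with what polymyxin B cleanup relies on: it works best when the protein stays soluble and the endotoxin's lipid A is accessible. Rv3841 is the ferritin BfrB, which forms a 24-subunit cage. A soluble cage should pass through agarose, but protein-bound LPS could travel with it and mimic a dose response.

How much would matter? Roughly, 0.01 EU/μg would deliver 10 pg/mL LPS at the top dose, probably contributing little, whereas 1 EU/μg would deliver 1 ng/mL, enough to stimulate these cells. I'd measure the final preparation with a spike-recovery control before crediting the whole effect to the protein. Given your premise of real activity that is still rising, though, modest carryover would inflate the response without reversing it.

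I also wonder about iron in the cage. The top dose is roughly 20 nM cages, so even 100 iron atoms each would add only 2 μM, comparable to serum-containing medium and unlikely to be toxic.

I'd therefore expect 10 μg/mL to give more TNF-α and IL-12p70 and higher CD86 and MHC II than 1 μg/mL, while probably staying below the LPS control. The low dose may sit near buffer, with IL-12p70 possibly undetectable. MHC II should shift least because it is already well expressed, so compare its fluorescence intensity.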